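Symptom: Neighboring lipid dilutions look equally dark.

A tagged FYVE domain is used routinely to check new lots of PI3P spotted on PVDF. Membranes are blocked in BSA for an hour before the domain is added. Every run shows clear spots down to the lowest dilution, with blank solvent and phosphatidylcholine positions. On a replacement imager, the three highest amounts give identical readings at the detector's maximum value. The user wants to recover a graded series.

Likely cause: The image is saturated. Once pixels reach the detector's maximum, additional light cannot raise the reading, so different spots appear equal.

What to rule out: Blocking before adding the protein can cause faint, erratic or missing spots in lipid overlays, possibly by masking the head groups. The remedy in that case is to place the dried membrane directly in fresh blocker containing the protein. This assay, however, reliably detects even the lowest dilution and has clean negative controls. It is not short of signal, and its blocking order can stay as it is.

Action: Turn on the imager's saturation warning and take a series of shorter exposures. Use the longest one in which no spot is clipped, and subtract local background. Compare old and new lipid lots within that same image. If the highest amounts still level off below the detector's limit, narrow the dilution series toward lower concentrations in the next run. Save the exposure settings, and continue to block, bind and wash by the established procedure.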